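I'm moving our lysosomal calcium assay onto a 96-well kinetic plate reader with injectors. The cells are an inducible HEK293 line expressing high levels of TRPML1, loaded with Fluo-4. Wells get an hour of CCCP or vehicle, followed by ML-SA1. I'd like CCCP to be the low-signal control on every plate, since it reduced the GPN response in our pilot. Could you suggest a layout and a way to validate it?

Do not assign CCCP as your low control, because those wells may give the higher ML-SA1 signal. Release rate is roughly proportional to channel number × open probability × driving force. CCCP generates ROS that keep TRPML1 active, partly draining the store while making the agonist more effective. The gating gain can exceed the loss even at high expression, and a plate reader sees the same balance as a microscope.

1. Titrate ML-SA1 and choose a submaximal dose, checking that the dye and detector also have headroom. Saturation can hide an increase.
2. Lay out four sets of sister wells, pairing vehicle or CCCP with either GPN or ML-SA1. Read them in Ca²⁺-free buffer with 1 mM EGTA, keeping time in that buffer equal.
3. Subtract each well's baseline from its peak. For each probe, divide the CCCP mean by the vehicle mean from that plate.
4. Score the ratios as a pair. Low GPN with high ML-SA1 suggests sensitized, leaking channels. Two low ratios suggest depletion without ruling out sensitization. A drop confined to ML-SA1 suggests inhibited or fewer channels.
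5. Validate by whole-endolysosome patch clamp, which fixes luminal composition. Your induced cells should show greater basal current after CCCP.
6. Repeat those recordings with 5 mM N-acetylcysteine, and separately with oxidant-insensitive zebrafish TRPML1.1. Each should largely eliminate the basal increase. These controls are established for currents, so verify them before relying on them in plates. Blocking oxidant-activated channels may take 50 μM ML-SI3.
7. Check acute CCCP addition and lysosomal pH before attributing anything to protonophore action. Unchanged LysoTracker staining cannot exclude a modest shift.

Set acceptance limits only after measuring the effect on your reader, since nearly empty stores could abolish the enhancement. Also remember that GPN can recruit ER Ca²⁺, and that neither probe measures the lumen directly.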